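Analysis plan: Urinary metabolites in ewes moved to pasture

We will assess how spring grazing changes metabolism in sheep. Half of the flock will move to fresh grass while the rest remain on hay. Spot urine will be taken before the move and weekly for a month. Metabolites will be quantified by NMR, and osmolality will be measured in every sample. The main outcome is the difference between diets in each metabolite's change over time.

Urinary concentrations arise from the solute that the kidneys excrete and the water that carries it, with the instrument adding its own background. Lush grass supplies abundant water and may dilute the solutes while leaving that background unchanged. Automatic division by osmolality would turn any such steady reading into an apparent grazing response.

We will therefore screen raw values first. Peak fits will be reviewed in the most dilute specimens, and results below the quantification limit will be counted by diet and week. Metabolites will enter only comparisons in which they are reliably measured. Isolated low measurements will be flagged and kept, and nondetects will be treated as censored.

We will next estimate the slope of log concentration on log osmolality, across all samples and within each diet and week. Slopes near one will support modeling log(concentration/osmolality). Nearly constant metabolites will be documented and examined without division. Lacking a validated threshold, we will consider confidence intervals and assay precision.

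Any trajectory that mirrors inverse osmolality will be reinspected. Spot sampling will not allow confirmation by excreted amounts.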